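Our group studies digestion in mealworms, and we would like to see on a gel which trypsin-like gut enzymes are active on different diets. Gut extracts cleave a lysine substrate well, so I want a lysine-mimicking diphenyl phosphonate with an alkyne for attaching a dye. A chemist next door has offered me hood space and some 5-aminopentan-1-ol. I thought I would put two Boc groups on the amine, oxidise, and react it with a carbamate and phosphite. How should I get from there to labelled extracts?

Leave the amino alcohol on the shelf and carry the side-chain nitrogen as an azide. Two Boc groups prevent the cyclisation that troubles the mono-Boc aldehyde, yet the Lewis acid-catalysed Birum-Oleksyszyn condensation then delivers no more than about 5%. Loss of one Boc to the catalyst may be responsible. With 5-azidopentanal, you can hope for roughly two thirds of the theoretical amount.

1. Ask your colleague to supervise, since small organic azides can explode. Work on a small scale behind a shield, and distil none of them.
2. Keep 5-bromopentan-1-ol and sodium azide in water at 80 °C for 18 hours. Take the product into ether and wash away all inorganic azide before any exposure to acid, copper or dichloromethane.
3. Convert the alcohol to 5-azidopentanal with Dess-Martin periodinane in dichloromethane, letting it warm from 0 °C to room temperature during a 4-hour reaction.
4. Combine the aldehyde with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane. Leave it for 16 hours at room temperature, then purify. Keep ascorbate and other reductants for the later dye coupling, as here they could make your azide and alkyne react together.
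5. Agitate with polymer-supported triphenylphosphine in THF at room temperature for about three days. Water must be supplied to turn the iminophosphorane into the amine. Remove the beads by filtration.
6. Look for disappearance of the infrared azide band, and use NMR and mass spectrometry to verify the alkyne and both phenyl esters.
7. Take a small portion through everything before committing your stock. The yield estimate has limited support and applies only to step 4.
8. Run progress curves and jump dilution with representative proteases, then label gut extracts alongside inhibitor-pretreated controls. Some related guanidine-bearing probes give gel bands despite inhibiting reversibly, so a band alone cannot establish permanent inactivation.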